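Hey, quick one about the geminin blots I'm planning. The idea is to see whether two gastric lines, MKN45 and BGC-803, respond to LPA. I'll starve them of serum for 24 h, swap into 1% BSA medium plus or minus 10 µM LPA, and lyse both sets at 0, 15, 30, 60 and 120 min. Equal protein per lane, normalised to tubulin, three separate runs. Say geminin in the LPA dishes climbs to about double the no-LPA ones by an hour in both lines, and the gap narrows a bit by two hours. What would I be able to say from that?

The thing I'd ask is whether the BSA could move geminin on its own, since albumin can carry lipids and a medium change can nudge starved cells. But both sets get the same BSA and the same swap, and you're lysing controls at every time point. Whatever the carrier does is already in the no-LPA lanes, so it can't account for the gap between them. Any LPA-like activity in the BSA would, if anything, shrink that gap.

A doubling is measurable on a blot within its linear range, and you have tubulin normalisation and three separate runs behind it. An hour is also too short for starved cells to move into S phase in large numbers, so this looks like a prompt change in the protein's abundance.

So, if the runs agree, you can say that both MKN45 and BGC-803 respond to 10 µM LPA with a rapid rise in geminin protein, reaching about twice the time-matched control by one hour, with the difference easing by two hours.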